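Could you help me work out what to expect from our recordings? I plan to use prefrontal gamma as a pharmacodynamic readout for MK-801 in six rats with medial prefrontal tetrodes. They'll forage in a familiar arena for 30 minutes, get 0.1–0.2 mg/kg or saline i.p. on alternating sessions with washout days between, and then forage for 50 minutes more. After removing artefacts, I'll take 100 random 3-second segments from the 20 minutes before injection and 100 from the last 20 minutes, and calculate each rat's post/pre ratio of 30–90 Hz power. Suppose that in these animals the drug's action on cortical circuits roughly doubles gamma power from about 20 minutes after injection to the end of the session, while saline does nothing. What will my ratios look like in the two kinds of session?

Your post-injection window covers minutes 30–50, so it falls entirely within the assumed plateau. Each ratio also compares the same electrodes within a session, which cancels stable differences in gain and placement.

Movement will not necessarily cancel. MK-801 can increase running, while saline rats may slow as they become sated, and gamma varies with speed. To produce a doubling by itself, though, movement would have to raise prefrontal power across 30–90 Hz by 100%. Between periods of awake foraging, my rough expectation is nearer 10–20%, especially with artefacts removed and the first ten minutes of exploration excluded. That could nudge drug ratios up and saline ratios down, but it would neither account for nor hide the cortical effect you have specified. If you track position, comparing speed-matched segments will show how much it contributes.

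You should expect ratios of about 2 with MK-801 and about 1 with saline, or roughly +3 dB and 0 dB. Individual rats will scatter, with drug sessions perhaps a little above 2 and saline sessions a little below 1, but the two should separate clearly enough to serve as your pharmacodynamic readout.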